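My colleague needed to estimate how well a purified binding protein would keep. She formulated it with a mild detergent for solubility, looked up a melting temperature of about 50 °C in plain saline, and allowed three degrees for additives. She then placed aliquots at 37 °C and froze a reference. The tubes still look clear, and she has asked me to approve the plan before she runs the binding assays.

I would first replace the three-degree allowance with a measurement. Detergents can favour unfolding, probably by binding exposed hydrophobic surfaces. The wild-type SARS-CoV-2 receptor-binding domain on a trimeric scaffold melts around 49 °C without detergent but around 37 °C in 0.75% CHAPS, where it should be held near 25 °C. A similar shift would leave nearly half her protein unfolded from the start, even in clear tubes.

CHAPS is only the likely cause of that gap, and results for other proteins are mixed, with some becoming more stable. She should therefore record tryptophan fluorescence from 20 to 95 °C in her formulation, with and without detergent. The steepest point of the first transition in barycentric mean wavelength gives the melting temperature.

She can then restart with fresh aliquots 10–12 °C below the formulation's value, provided the curve is still on its baseline there. Binding should be compared with a −70 °C reference on days 0, 1, 3 and 7. An early fall suggests too much heat, although steady binding could conceal refolding on cooling.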